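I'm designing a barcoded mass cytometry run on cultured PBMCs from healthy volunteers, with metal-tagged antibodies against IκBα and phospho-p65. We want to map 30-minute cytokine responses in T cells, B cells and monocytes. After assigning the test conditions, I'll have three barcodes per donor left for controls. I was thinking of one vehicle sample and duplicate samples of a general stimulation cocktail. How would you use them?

Barcoded data come from samples that are stimulated and fixed separately, then pooled for staining. Pooling evens out the staining, but each lineage still has a positive reference only if something in its original tube activated it. You can't assume that one general stimulus covers them all.

In fluorescence phospho-flow of cultured healthy PBMCs, PMA without ionomycin activates NF-κB in virtually all T and B cells, yet produces no robust monocyte response. LPS activates monocytes strongly and leaves T and B cells unshifted at 30 minutes. Start from that pattern on your instrument.

Stimulate for 30 minutes at 37°C, then fix, barcode and stain. Look for lower IκBα and higher phospho-p65 against each lineage's own vehicle sample. Since your antibodies and processing differ, pilot one donor with an extra PMA plus ionomycin sample, confirming that PMA alone moves the whole T and B populations and that monocytes are recovered.

Assign your three barcodes to vehicle, 50 nM PMA for T and B cells, and 100 ng/mL ultrapure LPS for monocytes.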